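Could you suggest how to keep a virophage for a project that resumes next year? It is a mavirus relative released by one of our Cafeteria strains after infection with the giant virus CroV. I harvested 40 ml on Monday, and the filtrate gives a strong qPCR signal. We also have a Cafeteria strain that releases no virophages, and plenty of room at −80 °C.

Store it inside cells, because free particles reportedly lose infectivity when frozen. That evidence is thin, so test a spare aliquot.

Refrigerate your harvest and, within two weeks, filter it twice at 0.22 µm. Inoculate your virophage-negative strain without CroV, allowing a week for integration. Clone by dilution, identify carriers by qPCR, and cryopreserve them.

Next year, thaw a clone, induce with CroV, and filter the lysate twice. Expect little virophage, so amplify once in unmodified cells at multiplicities of at most 0.01 for virophage and 0.1 for CroV. Rehearse this recovery now.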